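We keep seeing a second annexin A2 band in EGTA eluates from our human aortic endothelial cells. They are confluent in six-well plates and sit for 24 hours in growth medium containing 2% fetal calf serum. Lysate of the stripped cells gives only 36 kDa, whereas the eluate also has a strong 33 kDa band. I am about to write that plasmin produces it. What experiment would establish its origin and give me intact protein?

Such bands arise when exposed annexin A2 loses its N-terminus. Even in 2% serum, the main cutter can be a chymotrypsin-like enzyme, probably serum-borne but still unidentified. Plasmin cuts close by, so size cannot distinguish them, and inhibiting just one leaves fragments. Incubate wells for 24 hours with vehicle, 0.66 µM α2-antiplasmin, fresh 30 µM chymostatin, or both, then blot eluates with a C-terminal antibody. Little change with antiplasmin, shifted fragments with chymostatin, and nearly pure 36 kDa with both would implicate both enzymes. In that case, use the pair routinely.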